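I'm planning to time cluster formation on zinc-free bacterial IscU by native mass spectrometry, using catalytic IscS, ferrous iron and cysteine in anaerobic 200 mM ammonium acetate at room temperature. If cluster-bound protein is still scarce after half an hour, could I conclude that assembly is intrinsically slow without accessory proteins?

Your rate would come from just one medium, dominated by one salt, and such abundance amplifies otherwise trivial interference. Some antibodies against plant cell walls stain poorly in salty buffer, probably through weakened binding, making their targets seem sparse.

In your case, acetate inhibits IscS-driven assembly by a mechanism that is still uncertain. You would underestimate the rate and might attribute the deficit to a missing partner.

Run the reaction in deoxygenated 200 mM ammonium formate, pH 8.0, instead. That also inhibits a little or more, so measure how much before interpreting any spectra. Compare anaerobic initial slopes at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Report your mass spectrometry rates as comparisons within formate, and don't present them as physiological values.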